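A "kinase-dead" mutant is meant to reveal what an enzyme can do without catalysis. The K78I version of LKB1 restores gene expression in tumour cells lacking that enzyme, apparently showing that catalysis is unnecessary. More probably, it retains a little activity, and a little suffices. Any control made by weakening something can read high when the measurement responds to what remains.

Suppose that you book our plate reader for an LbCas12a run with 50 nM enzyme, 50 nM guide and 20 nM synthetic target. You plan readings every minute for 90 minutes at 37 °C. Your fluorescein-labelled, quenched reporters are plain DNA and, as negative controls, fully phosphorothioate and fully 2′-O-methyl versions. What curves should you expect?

Both negatives owe their status to reputation. Like the mutant kinase, they may support a fraction of the normal reaction, although here the handicap lies in the substrate. With strongly activated enzyme and a sensitive detector, be prepared for both to rise above their no-target baselines, though less than DNA. You could easily misread this as high background or dirty reagents.

LbCas12a itself can cut both chemistries. We recommend locked nucleic acid (LNA) at every nucleotide, the only one of the three known to protect completely. Partly substituted strands are still cut, more slowly or at preferred sites.

Because results vary across laboratories, please book a two-hour pilot with each reporter at 200 nM. Calculate (F − F0)/(Fmax − F0), where F is the signal with target, F0 is the same reporter without target, and Fmax is equimolar, fully digested DNA with matching labels. Keep a control only if it stays within noise of zero while DNA rises strongly, and confirm its integrity on a denaturing gel.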